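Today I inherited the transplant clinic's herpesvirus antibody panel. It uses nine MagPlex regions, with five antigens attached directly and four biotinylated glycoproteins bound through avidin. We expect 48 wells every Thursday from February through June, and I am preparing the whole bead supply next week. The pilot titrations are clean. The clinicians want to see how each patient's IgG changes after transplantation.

Fluorescence reflects the condition of the antigen as well as the patient's antibody. After weeks of refrigeration, my four glycoproteins in particular could read higher or lower, mimicking clinical changes that no single plate factor would remove.

I will therefore freeze Thursday-sized portions at −80°C, in the dark, the moment blocking ends. Each needs 48 × 500 × 1.25 = 30,000 beads of one region, allowing for pipetting, and I want extras. They should survive one thaw without glycerol in PBS (pH 7.4) plus 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.

To confirm that, I will hold back a refrigerated set and test it beside thawed beads at 24 hours, titrating serum reactive to all nine antigens in triplicate. Curves should coincide, with CVs generally under 10%. Otherwise, that antigen moves to small fresh batches.

Portions get thawed, resuspended and pooled once only. June falls inside the six-month working limit, but that is one lab's custom, so I will plot all nine linear-range signals from newly thawed control serum on every plate.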